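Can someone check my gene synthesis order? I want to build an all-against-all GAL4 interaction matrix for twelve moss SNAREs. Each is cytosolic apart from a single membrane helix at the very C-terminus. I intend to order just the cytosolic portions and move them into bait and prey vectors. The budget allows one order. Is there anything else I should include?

Best answer: Order the full coding sequences, native stops included. You can make deletions ending just before each helix by PCR. A tail-anchored lettuce transcription factor, LsNAC069, interacts selectively in ordinary GAL4 assays when anchored, and loses real partners without its anchor region. My own view is that this region supplies the binding site or gathers partners at a membrane. Your SNAREs might suffer similar losses, leaving false blanks in the matrix. Put the GAL4 domains at the N-termini, compare anchored and deleted preys with unrelated-protein controls and expression blots, and spend the order on intact genes.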